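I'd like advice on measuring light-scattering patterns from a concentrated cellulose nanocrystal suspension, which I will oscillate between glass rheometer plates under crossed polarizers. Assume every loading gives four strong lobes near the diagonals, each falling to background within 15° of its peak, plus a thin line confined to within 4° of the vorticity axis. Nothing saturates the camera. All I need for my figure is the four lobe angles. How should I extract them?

Ordinary peak fitting will do. Plates and optics can create a line along the vorticity axis, which matters when you read it as alignment or when it overlaps weak lobes. Your strong lobes lie well clear of it, so its origin cannot change your answer.

Calculate intensity against azimuth over one fixed band of scattering vectors, with flow at 0°. Fit each lobe with a peak and a local baseline, within 20° either side of its maximum. Report the four centres and their spread across loadings.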